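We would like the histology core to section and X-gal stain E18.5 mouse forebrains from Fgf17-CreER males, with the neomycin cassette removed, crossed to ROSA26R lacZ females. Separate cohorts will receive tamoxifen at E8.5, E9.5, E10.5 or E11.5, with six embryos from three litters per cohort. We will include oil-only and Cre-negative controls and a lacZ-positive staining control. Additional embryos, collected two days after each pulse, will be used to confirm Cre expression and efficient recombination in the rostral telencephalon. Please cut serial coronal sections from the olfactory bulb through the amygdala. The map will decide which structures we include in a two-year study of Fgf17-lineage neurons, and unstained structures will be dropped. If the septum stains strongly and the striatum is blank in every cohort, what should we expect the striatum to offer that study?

A blue septum beside a blank striatum would tempt me to say that the lineage supplies one and not the other. Several alternative explanations are already covered. Four pulse dates make a narrowly missed window less likely, although they say nothing about expression beginning later. Serial sections and three litters per cohort make a sampling miss unlikely, the early embryos check recombination, and the septum shows that the stain works.

But I still need a recombined cell to make detectable beta-galactosidase after it has become a striatal neuron. ROSA26 is usually treated as ubiquitous, yet the output of a particular reporter can vary with cell type and maturation. Results differ between labs on whether ROSA26R misses some forebrain neurons. The recombination is permanent, while the enzyme level need not be. Embryos collected two days after a pulse mostly show me progenitors and very young neurons, and the positive control speaks only for the tissue it contains. Neither establishes that this allele stains E18.5 striatal neurons under our conditions.

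That gap matters because the septum and striatum arise from neighbouring territories, so a rostral contribution is plausible. If those descendants expressed lacZ weakly, I would see the same blank in every cohort. Agreement among 24 embryos would not reassure me, since they all share the reporter.

I would therefore read the result as no detectable labelling, with the striatum's value still unresolved. True absence may well be the explanation, but I am not sure enough to base a two-year exclusion on it.

I would go ahead with the sectioning and add E18.5 brains carrying the same ROSA26R allele recombined in the germline, fixed and stained alongside yours. Every cell in those brains has the activated reporter. If their striatal neurons stain throughout, I would expect the striatum to offer little from these pulse dates and would drop it. If they are faint or patchy, it should stay on your list until it has been mapped with a reporter that works in those neurons.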